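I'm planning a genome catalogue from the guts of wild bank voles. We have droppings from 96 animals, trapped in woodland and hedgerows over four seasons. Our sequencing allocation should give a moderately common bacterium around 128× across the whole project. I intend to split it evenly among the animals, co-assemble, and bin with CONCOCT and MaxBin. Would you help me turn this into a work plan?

Change the allocation before you make libraries. Your split gives about 1.3× per vole, which can undermine both binners. In CONCOCT, for instance, a few chance reads and the pseudocount can shift a log profile substantially, especially for short contigs and rare bacteria.

1. Provisionally select sixteen voles, two per habitat per season, for 8× each.
2. Test that choice, since the optimum is unsettled and results conflict across laboratories. Simulate a similar gut community at 128×, divided among 5, 10, 20, 40 and 80 samples. Score your binners by precision, recall and adjusted Rand index, and adjust the number accordingly.
3. Sequence and co-assemble, but calculate coverage vole by vole. Differences between animals are what help distinguish the genomes.
4. Assess the bins' completeness and contamination with single-copy markers.

Bacteria confined to the omitted animals will be lost. If that is unacceptable, sequence all 96 and give MetaGen the raw per-animal counts for contigs longer than 1 kb. Its multinomial mixture accommodates sparse counts, so additional animals become useful information.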